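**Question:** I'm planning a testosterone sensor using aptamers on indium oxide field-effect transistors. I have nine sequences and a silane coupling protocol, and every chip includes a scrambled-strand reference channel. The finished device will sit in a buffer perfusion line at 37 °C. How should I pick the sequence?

**Best answer:** Most people would worry about drift, but your reference channel lets you track that. I'd think about the gap between capturing a molecule and reporting it. Whenever reporting takes an additional step, some true successes look like failures. Yeast that have correctly repaired a nutritional gene, for instance, can still fail the growth test used to score repair, for unknown reasons.

Testosterone has no charge, so your additional step is probably movement of the DNA backbone. A prefolded aptamer could bind unseen and be rejected.

With cortisol aptamers on organic transistors, changing the temperature can remove or reverse the signal while binding continues. Your platform may or may not do this. To find out, titrate all nine in triplicate at, say, 18, 25, 30 and 37 °C, comparing signed responses on the same chip. Pick one that is reproducibly dose-dependent at 37 °C, upward or downward, and calibrate it there in the perfusion buffer.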